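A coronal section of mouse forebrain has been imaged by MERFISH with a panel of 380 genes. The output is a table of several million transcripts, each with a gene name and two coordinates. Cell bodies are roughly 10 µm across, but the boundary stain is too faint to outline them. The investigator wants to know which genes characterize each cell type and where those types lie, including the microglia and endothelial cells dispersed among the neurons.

Such tables arise from detecting molecules one at a time, so a cell-sized square usually captures only a sparse fragment of a cell. Independent component analysis (ICA) of these squares can return individual genes as sources, probably because markers rarely appear together. ICA unmixes overlapping signals, so bins near 40 µm can still reveal dispersed cell types.

Sum transcripts at widths of 10, 20, 30, 40, 60 and 90 µm, omitting bins with fewer than five. Apply sctransform, retain all genes, and fit about 100 FastICA components. Orient each so its most extreme weight is positive, and retain those with kurtosis above 3.

A gene is a contributor if its loading lies at least three standard deviations from that component's mean. Plot the fractions of components with one contributor and with at most three against width. Choose a width comfortably above their sharp rise that still resolves the anatomy. Support for 40 µm is limited, so let this plot decide, and confirm that microglia and endothelium each appear with several coherent markers.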